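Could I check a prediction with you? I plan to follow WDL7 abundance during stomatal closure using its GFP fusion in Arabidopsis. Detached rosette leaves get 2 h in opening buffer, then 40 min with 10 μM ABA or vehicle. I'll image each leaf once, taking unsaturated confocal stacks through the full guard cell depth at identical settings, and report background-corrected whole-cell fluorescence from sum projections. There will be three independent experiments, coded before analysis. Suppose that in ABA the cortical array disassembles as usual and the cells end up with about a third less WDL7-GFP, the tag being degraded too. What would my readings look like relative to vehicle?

The array coming apart makes me pause, because WDL7-GFP released from bright filaments will spread into a dim cytoplasmic haze. Could that lower the reading by itself? It could in a single cortical plane or a maximum projection. But you're summing unsaturated stacks through the whole cell, so an intact molecule counts about equally wherever it sits. Redistribution changes the pattern and leaves the total essentially alone. Since the tag is degraded too, there's no leftover free GFP to mask the loss.

I'd therefore expect your ABA readings to be about two-thirds of vehicle, roughly 67 for every 100 units, with some scatter between experiments and a more diffuse signal in the images.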